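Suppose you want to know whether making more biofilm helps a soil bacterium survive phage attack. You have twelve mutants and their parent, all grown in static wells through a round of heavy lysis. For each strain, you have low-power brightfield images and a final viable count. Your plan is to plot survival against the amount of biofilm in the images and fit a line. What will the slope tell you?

It tells you little until you trust the horizontal axis. Following lysis, poor matrix producers can form large aggregates that the parent never makes. Score all dark material, and your weakest builders slide to the right, which can flatten or even reverse the slope. So first infect a mutant with its matrix synthesis genes deleted, and see whether your species does this. Whatever it forms must score about zero. If those objects are bigger than true colonies, impose one upper area limit on all thirteen strains. Otherwise, stain for matrix. Only then should you fit your line.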